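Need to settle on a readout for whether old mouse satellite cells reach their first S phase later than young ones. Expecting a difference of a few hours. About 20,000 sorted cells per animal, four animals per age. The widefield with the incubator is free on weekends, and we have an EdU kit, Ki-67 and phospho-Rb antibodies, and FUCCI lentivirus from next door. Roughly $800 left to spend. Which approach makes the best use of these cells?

I'd run a cumulative EdU time course, which records first S entry directly. Ki-67 and phospho-Rb don't mark that boundary, and lentiviral FUCCI may express too late.

Plate about 1,000 cells per laminin-coated 384-well, with 2 µM EdU throughout. Fix duplicates at 18, 24, 28, 32, 36, 40, 48 and 60 hours, using one plate per time point with both ages together. Match isolation times, and spend the money on plates and Pax7/MyoD staining. Pilot the window if you have spare cells.

Compare each animal's time to half its plateau, which separates late entry from failure to enter. With four mice per age, a two-hour difference could be missed.

Weekend brightfield imaging every 10 minutes is better for single-cell timing, but measures first division instead.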